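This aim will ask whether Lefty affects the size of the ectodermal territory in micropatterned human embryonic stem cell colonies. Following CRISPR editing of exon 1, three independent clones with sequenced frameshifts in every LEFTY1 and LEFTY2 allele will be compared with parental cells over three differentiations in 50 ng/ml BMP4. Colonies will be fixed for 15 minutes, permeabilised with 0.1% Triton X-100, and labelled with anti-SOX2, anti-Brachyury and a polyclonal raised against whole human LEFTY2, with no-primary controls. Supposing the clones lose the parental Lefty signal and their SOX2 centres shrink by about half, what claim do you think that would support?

Let's draw the circuit first. BMP4 induces WNT, WNT induces Nodal, and Lefty restrains Nodal as mesendoderm differentiation spreads inward. If we remove both Lefty proteins, we expect the Brachyury ring to encroach on the SOX2 centre, so the proposed result makes mechanistic sense.

Could we be mistaken about having removed Lefty? Exon 1 frameshifts sometimes allow translation to restart downstream, but such a product would generally lack the signal peptide needed for secretion. A polyclonal against whole LEFTY2 should also recognise substantial fragments and the nearly identical LEFTY1. That cross-reactivity helps us here: with every allele frameshifted and the parental signal gone, meaningful residual activity is unlikely.

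Could cloning or off-target editing shrink the centres? Clones do vary, but we would need three independent ones to acquire a similarly large defect in the predicted direction, holding across three differentiations. Lefty loss is much the simpler explanation.

Then we ask what SOX2 identifies. It also marks pluripotent cells, so it cannot establish ectodermal commitment alone. In BMP4 micropatterns, however, the SOX2-positive, Brachyury-negative centre is the usual readout of prospective ectoderm, and our question concerns that territory's size.

We could therefore claim that LEFTY1 and LEFTY2, taken together, are needed to maintain a normally sized prospective ectodermal territory under these conditions, with their loss roughly halving it. Unrestrained Nodal is the likely mechanism, especially if Brachyury expands inward, although we have not tested that directly or separated the two genes' contributions.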